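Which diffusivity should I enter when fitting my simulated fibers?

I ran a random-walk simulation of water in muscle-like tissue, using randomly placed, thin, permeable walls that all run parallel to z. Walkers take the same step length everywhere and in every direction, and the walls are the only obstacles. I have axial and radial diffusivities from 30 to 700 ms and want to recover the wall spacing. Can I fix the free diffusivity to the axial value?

Curves like these arise because walkers moving sideways meet more walls as time passes, so radial diffusivity falls from its free value, D0. Motion along z slows only if something obstructs that direction.

In living muscle, axial diffusivity is an imperfect substitute for the D0 of the random permeable barrier model. Fitted D0 appears to be about a tenth lower in healthy legs, so using the axial value tends to shrink diameter and inflate permeability. There you would calibrate D0 from free fits to regional radial averages.

Your walkers, however, take identical steps in all directions and meet nothing except walls parallel to z. Axial diffusivity therefore equals D0 by construction, apart from sampling noise. Scaling it down would introduce an error and enlarge the recovered spacing.

So yes, fix D0 to the mean axial value. Fit the membrane time scale τ and density ζ to the radial curve, then calculate the spacing as 2√(D0·τ)/ζ. Compare that with the geometry you built, and rerun with new random seeds to estimate the uncertainty.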